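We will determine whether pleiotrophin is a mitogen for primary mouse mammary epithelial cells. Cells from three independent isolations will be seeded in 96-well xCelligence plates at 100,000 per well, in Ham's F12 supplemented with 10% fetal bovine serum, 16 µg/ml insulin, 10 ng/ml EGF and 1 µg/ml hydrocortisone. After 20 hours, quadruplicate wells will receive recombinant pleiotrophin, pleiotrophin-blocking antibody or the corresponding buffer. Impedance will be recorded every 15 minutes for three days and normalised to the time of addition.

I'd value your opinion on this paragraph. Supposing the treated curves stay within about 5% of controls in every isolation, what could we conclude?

The seeding density is what concerns me most. An xCelligence 96-well plate has roughly 0.2 cm² per well, so you would be adding about 500,000 cells per cm². Unless attachment is poor, that is enough for a confluent sheet before treatment. Impedance follows cell number while there is bare electrode to cover, but afterwards it mostly reflects junctions, adhesion and cell shape. Contact inhibition would restrict division, and any extra cells would barely register. Normalising at 20 hours cannot restore that lost range.

The medium compounds this. Serum at 10%, EGF and high insulin already drive the ERK and PI3K pathways through which pleiotrophin would probably act. They could mask both added pleiotrophin and the loss of endogenous protein, so the antibody arm would not rescue the experiment. Even a real mitogen could easily give curves within 5% of controls.

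You could therefore conclude only that neither treatment appreciably changed the impedance of dense cultures in rich medium, which leaves mitogenicity unanswered. I would titrate the seeding, starting at roughly 2,500 to 20,000 cells per well, and choose a density that stays subconfluent throughout. After attachment, switch to low serum with reduced insulin and no EGF, and include EGF add-back as a positive control. Confirm with EdU incorporation or cell counts. If EGF then stimulates proliferation and pleiotrophin does not across a dose range, you will have a meaningful negative result.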